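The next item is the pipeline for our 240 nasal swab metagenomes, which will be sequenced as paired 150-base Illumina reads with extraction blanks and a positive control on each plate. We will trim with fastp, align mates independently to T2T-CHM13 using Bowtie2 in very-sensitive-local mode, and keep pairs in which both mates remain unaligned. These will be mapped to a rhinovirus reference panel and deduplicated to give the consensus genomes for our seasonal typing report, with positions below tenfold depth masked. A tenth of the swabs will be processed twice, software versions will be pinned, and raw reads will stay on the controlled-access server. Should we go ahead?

The host filter is aggressive, so could we mistake discarded viral reads for a swab with little virus? Very-sensitive-local alignment accepts partial matches, and a hit in either mate removes the pair. However, rhinovirus has no integrated counterpart in the human genome, and chance matches long enough to pass should be rare. We might lose some reads at the poly(A) tail or in host-virus chimeras, but that is unlikely to remove the capsid coverage needed for typing. Human reads that escape are equally unlikely to map to the rhinovirus panel, and we are reporting viral consensuses while the raw reads remain under controlled access.

The same type appearing in many swabs could reflect either seasonal circulation or contamination. Blanks on every plate and the twice-processed swabs give us a reasonable way to recognise a systematic problem, even if they cannot exclude every isolated transfer. A plate with little rhinovirus could reflect failed processing, which its positive control should reveal. Amplification could make a handful of molecules look like solid coverage, but deduplication and the tenfold mask guard against that.

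A divergent strain might map unevenly and resemble a weak sample, while a mixed infection could complicate an individual consensus. With a reference panel, we would generally expect these to show up as patchy coverage or support for more than one type, and masking keeps unsupported stretches from being reported as known sequence. They seem ordinary limits on a few samples, with little chance of distorting the seasonal picture.

We should go ahead with the pipeline as written.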